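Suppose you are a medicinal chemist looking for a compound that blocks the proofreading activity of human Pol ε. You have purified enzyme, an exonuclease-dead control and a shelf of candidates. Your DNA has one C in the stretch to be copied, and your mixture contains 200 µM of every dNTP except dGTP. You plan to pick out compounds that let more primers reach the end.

Now, what would a perfect inhibitor do? It would make normal enzyme behave like the dead control. But at C, normal enzyme already does that. It inserts mostly A and carries on, so your best compound could look inactive. Perhaps that A escapes editing, although the mechanism is unproven.

The decision that matters most is therefore the template base. Choose a lone A, G or T. If you choose G, withhold dCTP. Leave the other three nucleotides at 200 µM, because at cellular concentrations the gap between your controls can disappear.

Next, match the enzymes for activity with all four dNTPs, and add DNA in several-hundredfold excess so that stalled primers seldom get a second attempt. Sample every minute for four minutes at 37 °C. Divide full-length signal by full-length plus stalled signal, and average over time if that fraction holds steady. An inhibitor should push it towards the dead control.

The evidence here is narrow, and not every laboratory sees the same thing. Run both controls on your own DNA before screening anything.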